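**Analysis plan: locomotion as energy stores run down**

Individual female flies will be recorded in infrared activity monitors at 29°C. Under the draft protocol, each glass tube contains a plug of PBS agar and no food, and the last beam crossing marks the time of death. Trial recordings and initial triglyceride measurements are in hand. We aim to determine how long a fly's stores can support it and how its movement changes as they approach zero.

**Rationale.** A monitor times death closely but cannot establish its cause. PBS plugs can shorten life by days relative to what reserves allow, so the final hours of a trace need not represent an empty fly. Our primary arm will therefore use the holidic diet's mineral base, which supports longer survival without food.

**Plugs.** The following recalled amounts will be confirmed against the standard formula. Each litre starts with 20 g agar autoclaved in about 850 mL purified water. Once near 60°C, it receives 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Separate stocks then provide CaCl₂·6H₂O (250 mg), MgSO₄ (250 mg), FeSO₄·7H₂O (25 mg), ZnSO₄·7H₂O (25 mg), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg). The mixture is brought to volume and cast without sugars, amino acids, lipids, vitamins or nucleic acid precursors.

**Recording.** Mated females will be held at 65% humidity, given fresh tubes every 48 hours and inspected twice daily to confirm deaths. Recording will continue until all have died, which could take around ten days.

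**Controls.** The benefit has had little independent testing, so we will check it in our tubes. Each monitor will also carry PBS plugs, water agar plugs and mineral plugs at matched pH without acetic acid, removing its contribution of about 10 kcal/L. A survival gap among calorie-free arms will mean that reserves alone do not explain the earlier deaths.

**Tissues.** Extra tubes, in numbers set by a pilot, will supply dissections through day seven or beyond. This covers the decline of oenocyte droplets and the appearance of small fat body droplets after about day five. Moribund flies will be assayed for glycogen and triglyceride.

**Reporting.** Survival and activity will be presented by medium for this strain, sex and temperature. Terminal behaviour will be attributed to depletion only where the assays agree. Earlier PBS recordings will not be rescaled.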